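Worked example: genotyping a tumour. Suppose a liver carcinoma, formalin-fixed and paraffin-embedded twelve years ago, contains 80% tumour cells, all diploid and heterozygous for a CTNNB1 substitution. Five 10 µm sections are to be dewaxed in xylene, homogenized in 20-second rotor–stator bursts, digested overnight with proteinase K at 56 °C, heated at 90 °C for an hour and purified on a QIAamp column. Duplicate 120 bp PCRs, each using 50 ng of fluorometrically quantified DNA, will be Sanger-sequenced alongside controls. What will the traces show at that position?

I'll start with the allele fraction. If 80% of cells carry one mutant copy out of two, and the rest are normal diploid cells, 40% of the templates are mutant. That is well above Sanger's rough detection limit of 15–20%.

Could the DNA be too broken to amplify? Fixation and twelve years of storage will probably have reduced it to pieces of a few hundred bases. Brief rotor–stator bursts hardly shear DNA that short, and the 90 °C step reverses formaldehyde adducts at the cost of modest further damage. I'd worry about a 500 bp target, but this one is 120 bp. Fifty nanograms represents about 15,000 copies of the locus, so even if only 1% amplify, I have about 150 templates. Sampling would then shift the mutant fraction by only about four percentage points, far too little to hide it.

I also wonder about cytosine deamination, which creates false C-to-T or G-to-A changes. These become visible when a reaction starts from a handful of molecules. With hundreds, damage at any one position is diluted into the baseline, and it is very unlikely to recur in the duplicate.

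I therefore expect both traces to show a clear double peak at that position, roughly 40% mutant and 60% wild type, with exact heights varying somewhat with sequence context. The wild-type control should show a single peak.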